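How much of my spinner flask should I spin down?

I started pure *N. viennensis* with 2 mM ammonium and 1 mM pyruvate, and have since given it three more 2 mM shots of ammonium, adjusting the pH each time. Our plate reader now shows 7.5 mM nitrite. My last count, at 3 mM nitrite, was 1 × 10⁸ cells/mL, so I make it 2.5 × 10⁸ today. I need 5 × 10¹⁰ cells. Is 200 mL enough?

Best answer: It may be well short, because you fed ammonium without feeding pyruvate. Pyruvate gets spent mopping up the peroxide these cells make as they oxidize ammonia. Once it runs low, they can keep turning out nitrite without multiplying, and your plate reader cannot tell the difference.

Add up all the ammonium the flask has received and halve it. Your 8 mM calls for at least 4 mM pyruvate in total, so you owe it 3 mM. Count a sample today, add the missing pyruvate, and include another 1 mM with each future 2 mM shot. Little ammonium remains, so regrowth will need one of those shots. Recount over the following days, looking for contaminating bacteria too. The one-to-two ratio is only a working recipe, and rising counts are how you will know it helped.

If you have to spin today without counting, use the density you actually measured. Dividing 5 × 10¹⁰ by 1 × 10⁸ gives 500 mL, and you should take extra for centrifugation losses.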